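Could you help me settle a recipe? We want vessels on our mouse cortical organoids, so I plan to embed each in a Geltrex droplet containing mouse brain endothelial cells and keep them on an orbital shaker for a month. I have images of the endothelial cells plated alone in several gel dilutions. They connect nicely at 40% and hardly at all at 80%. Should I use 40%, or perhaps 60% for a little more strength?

Start at 80%. Your plate lacks the organoid, so it cannot rule that concentration out. The droplet is a temporary carrier: as it degrades and the tissue expands, endothelial cells reach the surface and connect there. Meanwhile it must withstand transfer and shaking, and 60% droplets already break easily.

Mix 20 µL of cold Geltrex with 50,000 cells in 5 µL per organoid. The threshold is unconfirmed for your mouse tissue, so shake some organoids at neighboring concentrations too, counting intact droplets and staining for CD31. Dilute only if their networks are inadequate and softer droplets survive.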